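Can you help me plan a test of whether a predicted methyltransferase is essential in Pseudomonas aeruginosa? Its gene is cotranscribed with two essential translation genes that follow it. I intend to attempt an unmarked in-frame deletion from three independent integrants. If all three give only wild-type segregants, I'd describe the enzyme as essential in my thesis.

That result wouldn't justify the claim. In this species, dispensable lbcA also precedes essential genes, and it resists in-frame deletion while accepting a co-oriented gentamicin cassette. The evidence is informal experience at that one locus, but plan for the possibility at yours.

Build a co-oriented aacC1 replacement alongside your deletion. Resolve both without gentamicin and check roughly 50 segregants each by PCR. Use an in-frame mutant if one appears, after checking downstream expression. Otherwise, try the retained cassette, and complement with only the methyltransferase gene before assigning it a phenotype.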